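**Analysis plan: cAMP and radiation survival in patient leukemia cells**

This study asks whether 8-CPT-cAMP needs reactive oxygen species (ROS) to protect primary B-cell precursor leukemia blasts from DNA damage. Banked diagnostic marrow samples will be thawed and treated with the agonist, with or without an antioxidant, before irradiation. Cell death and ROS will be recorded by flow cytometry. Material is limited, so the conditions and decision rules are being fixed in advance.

**Antioxidant.** We will use ascorbate. The customary choice, N-acetylcysteine (NAC), causes extensive apoptosis in these leukemia cells when combined with 8-CPT-cAMP, although each is tolerated separately. That death appears unrelated to scavenging and would pass for ROS-dependent protection being lost. Reducing the NAC dose is not an established remedy.

**Compatibility requirement.** Unirradiated blasts will first receive vehicle, agonist, ascorbate or both. If the combination is clearly more lethal than either component, we will change the scavenger and will not attempt a background correction. Normal blood B cells cannot stand in for blasts here, because they lack the NAC interaction.

**Treatment.** Cultures at 4 × 10⁵ cells/mL will receive 100 μM ascorbate, followed one hour later by 100 μM agonist and 45 minutes after that by irradiation. We will pilot 10 Gy, which kills about a third of REH cells but may act differently on primary blasts. Each of the four treatments will also be run unirradiated.

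**Measurements.** Propidium iodide uptake will be read at 24 hours and CellROX Green at two hours after irradiation. Controls will receive 25–50 μM hydrogen peroxide for 30 minutes, with or without ascorbate. Because activity against peroxide does not guarantee activity against treatment-induced ROS, we will require both.

**Calculation.** The unirradiated combination will be reviewed first in every run. Where it is nontoxic, radiation-specific killing will be defined as 1 − (irradiated viability / matched unirradiated viability). Within each sample, protection will be the decrease in killing due to the agonist, calculated separately with and without ascorbate.

**Decision rules.** A decline in both ROS and protection will count as support for dependence, subject to confirmation with a second compatible scavenger. Preserved protection despite lower ROS will count against it. Death exceeding that from irradiation alone will be flagged as a possible toxic interaction. Conclusions will apply to this agonist only.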